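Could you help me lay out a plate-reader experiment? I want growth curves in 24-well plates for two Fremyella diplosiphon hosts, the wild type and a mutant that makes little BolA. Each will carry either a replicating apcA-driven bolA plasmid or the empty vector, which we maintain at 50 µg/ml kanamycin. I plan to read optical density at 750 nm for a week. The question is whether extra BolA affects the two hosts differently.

Establish the kanamycin dose first, or your curves may mostly record dying cells. Expect these overexpressors to last at only around a tenth of your maintenance level, probably because harder selection raises plasmid copy number and BolA with it.

1. Start stocks at 3.5 µg/ml, the likely upper limit for the wild type, with reserves near 2 µg/ml.
2. For each host, fill six wells with twofold dilutions from 50 to about 1.6 µg/ml. Add matching plasmid-free rows. The mutant may tolerate somewhat more because it begins with less BolA.
3. Reinoculate fresh plates several times. A single curve can endorse a dose about fourfold too high.
4. Centrifuge a sample from each well at every transfer. Reject doses that leave blue or pink supernatant, a sign of lysis that optical density can miss.
5. Compare all four strains at one low dose that both overexpressors sustain, confirming plasmid retention and, by immunoblot, increased BolA.

If that dose spares plasmid-free cells, use early passages and recheck the plasmid often. These thresholds rest on limited observations, so trust your serial transfers.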